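When does a marker stop meaning what I think it means? I have been reading about MPP8, a protein used to locate the gene-silencing complex HUSH on the genome. It also binds there with other partners, so its signal can climb at a site even while HUSH is leaving.

Water testing has a similar trouble. One culture test scores brown or cloudy wells as Legionella pneumophila, yet other bacteria can give the same appearance. If one colonises a tap, that tap seems to resist treatment. In both cases, a signal assigned to one owner has another.

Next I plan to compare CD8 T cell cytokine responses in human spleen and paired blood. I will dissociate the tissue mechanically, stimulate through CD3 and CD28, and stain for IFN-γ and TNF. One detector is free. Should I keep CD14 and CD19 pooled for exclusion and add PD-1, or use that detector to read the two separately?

Pooling assumes that a label reliable in blood is equally exclusive in tissue. CD14 is my MPP8 or cloudy well, and monocytes are its presumed owner. The other owner could be my T cells. In liver, CD8 T cells can acquire CD14, apparently from myeloid neighbours, and these are especially strong cytokine producers. Because I would be discarding the marked cells, my error would be an undercount, and spleen could look less responsive than it is.

For spleen this is only a suspicion, and even in liver labs find different frequencies. I will therefore spend the detector on CD14 and dump CD19 alone. I will gate lymphocytes, strict singlets and live CD45-positive, CD3-positive, CD8-positive cells before viewing CD14 against a fluorescence-minus-one control. Real single cells should match other CD8 cells in size and CD45 staining. I will measure their fraction in a fresh aliquot from each spleen, and report cytokines for the total and both subsets.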